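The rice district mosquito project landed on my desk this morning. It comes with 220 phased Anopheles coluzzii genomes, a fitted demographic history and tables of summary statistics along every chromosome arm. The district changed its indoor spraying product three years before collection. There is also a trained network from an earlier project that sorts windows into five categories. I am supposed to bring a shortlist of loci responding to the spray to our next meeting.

Three years may be too short for fixation, and that network knows only finished sweeps. I can't count on unfinished hard sweeps surfacing as soft. Even dead center, most would come out linked, and I would discard them.

I'll retrain under our history, adding partial hard and partial soft sweeps plus their two linked classes. I'll simulate about 2,000 examples per class, drawing partial endpoints from 0.20 to 0.99. That should rescue most without much hurting the old categories. Other groups' experience is uneven, so I need to test both models on fresh simulations before trusting either shortlist.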